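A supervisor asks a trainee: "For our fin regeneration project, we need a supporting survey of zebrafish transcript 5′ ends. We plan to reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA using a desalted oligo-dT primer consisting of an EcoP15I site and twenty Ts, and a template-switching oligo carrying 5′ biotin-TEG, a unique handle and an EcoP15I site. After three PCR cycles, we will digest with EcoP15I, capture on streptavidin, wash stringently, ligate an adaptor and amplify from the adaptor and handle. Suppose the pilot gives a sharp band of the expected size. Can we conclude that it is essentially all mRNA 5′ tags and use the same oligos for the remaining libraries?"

Let's start with what sets the band's size. EcoP15I cuts about 25 to 27 bases from its site, whatever sequence lies there. Anything carrying the handle and a cleavable site can therefore give the expected length.

Ordinary 3′ tags should be removed, since they have neither biotin nor the handle. The 5′ biotin also discourages repeated template switching into concatemers. Intact, DNase-treated RNA limits broken ends and genomic DNA, although some premature switching and strand invasion remain possible.

Now we count molecules. At an average of 2 kb, 200 ng of mRNA is about 0.3 pmol. We haven't specified the primer amount, but a typical 10 to 50 pmol would be roughly a 30- to 150-fold excess, with plenty of switching oligo too. Only some transcripts will be fully copied and switched. If even 1% of the oligo-dT becomes joined to the switching oligo without an insert, through mispriming or tailing and switching, we get 0.1 to 0.5 pmol, rivalling the real product. That percentage is illustrative, but it shows how little side reaction we need. Desalting also leaves truncated synthesis products that could participate.

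Would our selections reject such a molecule? It would have the handle, acquire biotin just as genuine products do, and carry two opposing EcoP15I sites. Between them would lie a few Gs and twenty As, almost exactly one tag length. Such close sites may be cut inefficiently, but we cannot rely on that, and even an uncut product could be close in size if it accepts the adaptor. Stringent washing would retain it, and limiting PCR to three cycles would not prevent its formation.

So we cannot conclude that the band is essentially all 5′ tags, because a substantial share could be oligo-derived poly(A) inserts. We should sequence the pilot shallowly, comparing the fraction of those inserts with the fraction mapping to transcript starts, before committing these oligos to the remaining libraries.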